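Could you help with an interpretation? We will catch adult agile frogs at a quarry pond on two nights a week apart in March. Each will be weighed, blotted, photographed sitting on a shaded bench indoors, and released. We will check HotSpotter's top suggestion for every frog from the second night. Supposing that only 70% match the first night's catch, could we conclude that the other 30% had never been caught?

That inference treats a failure to recognise something as proof that it is new. Yet a photograph of a bumpy, jointed object records shadows and posture along with its pattern, and both change between sessions.

Even on a dried frog in shade, muscles and skin relief cast shadows that mask pigment and supply false features. Folded legs also hide markings. Some returning frogs will probably miss first place, so your 30% would overstate the newcomers, by an amount I can't specify.

Photograph them underwater in a standard pose. Rinse each frog, then have an assistant submerge it briefly, back upwards, in a plain container of shallow, clean water. The assistant should hold the ankles and ease the legs back without twisting or fully straightening them. Shoot square to the back through still water, with the flash off.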